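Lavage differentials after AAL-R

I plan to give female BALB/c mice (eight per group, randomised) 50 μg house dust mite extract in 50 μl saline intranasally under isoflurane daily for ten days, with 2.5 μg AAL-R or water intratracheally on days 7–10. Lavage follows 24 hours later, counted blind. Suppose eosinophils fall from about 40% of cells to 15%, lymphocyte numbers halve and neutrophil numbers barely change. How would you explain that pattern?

Repeated instillation under isoflurane can recruit some leukocytes, but both of your groups receive it, along with intratracheal liquid. That background should largely cancel, and it is mainly mild and neutrophilic, so it would not produce 40% eosinophils. It might contribute to the unchanged neutrophils, although you would need saline-only mice to apportion those between handling and allergen.

Your eosinophil figure is also a percentage, so it could fall because other cells increased. However, total cells would have to rise about 2.7-fold, which is implausible with fewer lymphocytes and steady neutrophils. If the other cells stayed roughly constant, eosinophil numbers fell by about three quarters, which your total counts can confirm.

I would read this as real suppression of the allergic, lymphocyte-driven response. AAL-R is a fingolimod-like sphingosine analogue, phosphorylated in vivo to an S1P receptor agonist. It can restrict lymphocyte egress from nodes, dampen dendritic cell function and promote local lymphocyte apoptosis. Fewer active Th2 cells means less IL-5 and IL-13, and hence less eosinophil recruitment and survival. Neutrophils depend more on innate signals from each fresh dose of extract, including endotoxin, and are largely spared. The differential alone cannot tell you which lymphocyte mechanism dominates.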